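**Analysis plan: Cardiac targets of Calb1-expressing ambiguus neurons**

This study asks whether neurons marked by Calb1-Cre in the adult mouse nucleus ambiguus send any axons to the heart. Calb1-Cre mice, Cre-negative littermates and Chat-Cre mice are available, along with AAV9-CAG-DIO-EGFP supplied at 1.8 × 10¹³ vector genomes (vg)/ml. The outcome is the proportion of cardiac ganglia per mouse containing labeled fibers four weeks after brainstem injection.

We will dilute the vector tenfold and inject 50 nl at each of three rostrocaudal positions, roughly 300 µm apart, on the right. Combining 2 µl of stock with 18 µl of cold sterile PBS gives 1.8 × 10¹² vg/ml, or 2.7 × 10⁸ vg per mouse.

Stronger preparations risk the abrupt illness described two to three weeks after AAV delivery to the ventrolateral medulla. It would strike before our outcome could be measured, and normal postoperative recovery would not exclude it.

Because no dose-response curve is available, a pilot of this lot will run the entire four weeks. Weight, breathing and activity will be scored daily against predefined humane endpoints. Any late deterioration will prompt further dilution, and all losses will be reported by genotype.

Heart sections will be immunostained for EGFP and PGP9.5 and treated with 0.1% Sudan Black. Valid injections must label ChAT-positive ambiguus cells and spare the dorsal motor nucleus of the vagus, while Cre-negative tissue must be blank. We will interpret empty ganglia only if identically dosed Chat-Cre mice show cardiac fibers.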